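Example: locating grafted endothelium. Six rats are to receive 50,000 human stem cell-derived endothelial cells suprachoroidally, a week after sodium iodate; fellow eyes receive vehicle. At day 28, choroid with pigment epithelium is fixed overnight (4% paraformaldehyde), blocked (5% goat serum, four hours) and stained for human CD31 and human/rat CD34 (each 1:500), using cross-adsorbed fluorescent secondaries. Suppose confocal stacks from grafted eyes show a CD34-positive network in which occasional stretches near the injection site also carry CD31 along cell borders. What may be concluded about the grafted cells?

Your injected cells could leak back out, die and be engulfed, or survive as endothelium, so the question is which fate would give this pattern. Engulfed human debris and iodate-damaged pigment epithelium can both fluoresce, but they generally look granular. Neither is likely to outline cell borders along a CD34-positive vessel.

At the staining step, the CD31 antibody could conceivably recognise rat endothelium. That should label the network widely and also appear around the injection site in vehicle eyes. Occasional local stretches fit that explanation poorly, and cross-adsorbed secondaries make crossover from the CD34 stain unlikely. At imaging, pigment and limited antibody penetration may hide deeper cells, which would cause undercounting without creating false junctions.

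Provided that the vehicle eyes lack this pattern, you can conclude that some grafted cells, or their descendants, survived to day 28, retained endothelial identity and lie within the choroidal vascular network near the injection site. Continuity with CD34-positive, human CD31-negative stretches in individual optical sections supports structural incorporation into host vessels. The staining does not establish what fraction survived, whether those segments carry blood, or whether they improved choroidal function.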